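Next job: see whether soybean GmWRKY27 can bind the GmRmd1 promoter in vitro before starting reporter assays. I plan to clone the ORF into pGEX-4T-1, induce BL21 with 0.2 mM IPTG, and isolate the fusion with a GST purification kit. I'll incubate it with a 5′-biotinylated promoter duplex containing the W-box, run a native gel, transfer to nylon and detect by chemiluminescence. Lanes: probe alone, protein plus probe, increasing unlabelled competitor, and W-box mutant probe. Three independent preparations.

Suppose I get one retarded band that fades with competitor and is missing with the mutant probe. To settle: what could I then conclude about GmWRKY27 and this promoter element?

Let's ask what changes between lanes. Going from probe alone to protein plus probe, we add GmWRKY27, but also GST, buffer and any co-purifying bacterial proteins. Could one of those cause the shift? All are equally present in the mutant lane, so general DNA stickiness, or binding to biotin, should shift that probe too. GST would have to recognise the very bases we mutated, and it is not a sequence-specific DNA-binding protein. A contaminant with that preference is also unlikely, whereas W-box recognition is exactly what WRKY domains do. A GST-only lane is a tidy addition, but the reading doesn't hinge on it.

Next, are the two probes otherwise equivalent? Poor labelling or annealing of the mutant could hide a shift. With matched duplexes the difference would have to be large to erase a clear band, and comparable free-probe signal and mobility would largely settle that. Competition alone shows only that unlabelled DNA competes, so our specificity evidence comes from the mutant.

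We can conclude that recombinant GmWRKY27 binds this GmRmd1 promoter fragment directly in vitro, in a manner dependent on the intact W-box. That justifies reporter assays with wild-type and mutant promoters. Occupancy in soybean, and whether binding activates or represses transcription, remain open.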